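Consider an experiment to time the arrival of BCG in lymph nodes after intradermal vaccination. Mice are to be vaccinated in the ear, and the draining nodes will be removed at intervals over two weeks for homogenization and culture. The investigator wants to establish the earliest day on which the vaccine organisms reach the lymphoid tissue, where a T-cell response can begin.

An excised node includes its capsule and usually some adherent tissue, so the first positive culture need not date entry. With some Bordetella pertussis strains, young mice have culture-positive lung-draining nodes five days after nasal infection, yet visible bacteria are exclusively peripheral. For BCG, this possibility needs testing. At each harvest, stain matched nodes for bacilli and lymphocytes, and count interior, capsular and external bacilli across complete sections. Sample multiple depths, until colonies per node multiplied by the fraction imaged comfortably exceeds two. Record entry on the first day intact bacilli appear in T-cell or B-cell zones.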